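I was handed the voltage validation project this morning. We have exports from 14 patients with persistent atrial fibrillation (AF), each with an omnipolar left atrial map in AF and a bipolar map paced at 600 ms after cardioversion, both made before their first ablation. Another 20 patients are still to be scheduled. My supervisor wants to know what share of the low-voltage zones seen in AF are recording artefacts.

My first thought is to count the zones that disappear. But what would disappearance mean? Those atria became slower as well as organised, and some tissue produces healthy voltage until it is driven near AF rates. I should expect something like nine in ten missing zones to come back with rapid pacing, so my artefact count could consist mostly of reproducible zones.

The next 20 patients therefore need two bipolar maps before ablation, first at 600 ms and then at 250 ms, since fast pacing may restart AF. I will match catheter, settings, pacing site and density, keep only 1:1 captured beats, and pause if pressure drops.

Using 0.5 mV throughout, I will score each AF zone as fixed (low at 600 ms), functional (low only at 250 ms) or unconfirmed (low at neither). Fixed plus functional, divided by all zones tested at both rates, gives my reproduced fraction. The evidence for that return rate is slim, so I will tally ours.

I cannot rescue the first 14 cases. Their missing zones must stay indeterminate.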